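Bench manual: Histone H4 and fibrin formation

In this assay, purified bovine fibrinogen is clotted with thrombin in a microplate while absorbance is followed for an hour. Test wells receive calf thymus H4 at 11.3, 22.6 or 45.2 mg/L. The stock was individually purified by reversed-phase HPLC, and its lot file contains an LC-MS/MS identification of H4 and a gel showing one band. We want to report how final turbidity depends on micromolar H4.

1. **Use the stock as H4.** Identity is a concern with bulk thymus fractions such as type VIII-S, where several core histones purify together and the powder's mass cannot be assigned to one. This stock is a verified single histone, so it needs no further composition analysis or mixture correction.

2. **Convert the doses directly.** Divide mg/L by the molecular mass of H4, 11.3 kDa. The wells contain 1, 2 and 4 µM, because the added protein is H4.

3. **Include wells with stock buffer alone.** Keep fibrinogen, thrombin, calcium and salt constant across the plate, since each influences the clot independently of histone.

4. **Subtract each well's starting absorbance from its plateau.** This removes background. Average the replicates and plot them against concentration to show the dose response.

5. **Attribute differences from the control to H4.** Record the lot for traceability and describe the outcome as a change in turbidity. Electron microscopy is needed only if you go on to claim a change in fiber thickness, which absorbance alone does not establish.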